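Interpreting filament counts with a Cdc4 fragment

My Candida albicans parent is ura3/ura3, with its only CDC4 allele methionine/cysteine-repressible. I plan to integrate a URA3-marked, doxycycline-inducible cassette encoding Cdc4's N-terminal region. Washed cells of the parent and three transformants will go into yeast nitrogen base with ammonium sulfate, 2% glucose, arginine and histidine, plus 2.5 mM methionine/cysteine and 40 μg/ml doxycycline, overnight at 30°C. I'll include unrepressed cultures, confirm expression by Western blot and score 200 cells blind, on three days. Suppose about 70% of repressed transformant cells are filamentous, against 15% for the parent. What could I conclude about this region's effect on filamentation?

My first thought is that 70% against 15% looks like the fragment promoting filaments, perhaps by interfering with residual Cdc4. But repressing the only CDC4 allele should itself make cells strongly filamentous. The surprising number is the parent's 15%, so I need to ask what holds it down.

Going through the medium, I have yeast nitrogen base, ammonium sulfate, glucose, arginine, histidine, methionine, cysteine and doxycycline. There is no uridine or uracil. My parent is ura3/ura3, and washing removes whatever it might have carried over. It will starve for pyrimidines and stop growing, while the URA3 transformants grow overnight. Making a filament requires growth, so the parent will largely keep the shape it had at inoculation.

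URA3 expression can subtly influence filamentation even in growing strains, and I would normally doubt that it explained 55 percentage points. Here, though, the marker decides whether the cells grow at all, which could easily explain the whole gap. My controls don't resolve this. The unrepressed parent also starves, the Western shows only that the fragment is made, and all three transformants share the marker. Doxycycline is a much smaller concern because both strains receive it.

I could therefore conclude nothing about this region promoting filamentation. The likeliest reading is that the transformants show ordinary Cdc4 depletion, which the fragment fails to rescue fully, while the parent is arrested. I would repeat the experiment with uridine at about 80 μg/ml in all precultures and assay cultures, confirm comparable growth, and use the parent carrying an empty URA3 cassette at the same locus as the main control. I would also compare repressed transformants with and without doxycycline. I expect the growing control to become highly filamentous too, and only a remaining, induction-dependent difference could be credited to the fragment.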